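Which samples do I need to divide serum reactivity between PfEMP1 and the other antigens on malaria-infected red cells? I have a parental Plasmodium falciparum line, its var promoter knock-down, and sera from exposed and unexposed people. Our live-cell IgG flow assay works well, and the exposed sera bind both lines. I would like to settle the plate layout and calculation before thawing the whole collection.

Plan for four preparations: each line with and without mild trypsin. Comparing only untreated lines can understate the PfEMP1 share by roughly 10 to 20 percentage points, apparently because suppression is incomplete. An untreated, matched SBP1 knockout is the preferred baseline if you can borrow one.

Incubate stage-matched trophozoite-infected cells in PBS, with or without 10 µg/mL TPCK-treated trypsin, at 37 °C for 15 minutes. Stop with inhibitor, wash, and stain with serum at 1:10. Keep the enzyme low, because RIFINs are reported to tolerate this amount but not 1 mg/mL.

Subtract uninfected-cell fluorescence, then each preparation's mean for unexposed donors. For clearly reactive sera, calculate:

**PfEMP1 share = 1 − (trypsinized knock-down / mock parental).**

Also give the version using mock knock-down as a conservative figure.

This correction has had little testing, so pilot 0, 5 and 10 µg/mL and see whether both lines approach the same floor. It fails for trypsin-resistant PfEMP1, including some VAR2CSA types, and will overshoot if digestion removes other antigens. Blot for RIFIN and STEVOR to check that they remain.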